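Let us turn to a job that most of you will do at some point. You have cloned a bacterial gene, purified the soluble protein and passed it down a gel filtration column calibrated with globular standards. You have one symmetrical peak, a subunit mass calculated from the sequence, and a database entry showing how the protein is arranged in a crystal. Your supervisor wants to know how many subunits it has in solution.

The usual move is to divide the apparent mass by the subunit mass and stop when the integer matches the crystal. The flaw is that a column sorts by hydrodynamic size. It also dilutes your sample and merges rapidly exchanging species into one peak, and calibration alone can be off by a quarter. Elongated particles read high, while compact or dissociating ones read low, so a hexamer can emerge just where you expected a tetramer.

So begin by aligning your own sequence with the crystallised one, and look hard at the cysteines. Strains differ, and one cysteine can change the assembly. That seems to be uncommon, but checking is cheap. Run SDS-PAGE with and without reductant. If you see disulfide-linked dimers, they may be building something larger, so compare native masses with and without DTT, or remove the cysteine.

Now comes the heart of it: weigh the species independently of shape, ideally in two ways. Native mass spectrometry covers roughly 0.2–40 µM, needs volatile buffer and gives only relative abundances. Mass photometry tolerates most buffers near 100 nM but misses anything below 30–40 kDa. Multi-angle light scattering escapes the shape bias but averages whatever elutes together.

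Repeat at several concentrations and times after dilution. Shifting proportions mean equilibrium, and for dimerisation you fit Kd = [monomer]²/[dimer]. Coexisting species in fixed proportions suggest covalent or kinetic trapping.

If you collect small-angle X-ray scattering, fit the entire curve as a mixture, including assemblies the crystal lacks, because forward scattering gives only an average. Let AlphaFold Multimer suggest candidates and nothing more. Try several copy numbers, and inspect models with ipTM above 0.85 for clashes and incomplete symmetry.

Finally, check that your methods agree at similar concentrations, and report each species with its concentration, buffer, redox state and sequence variant. If the column is all you have, write "apparent mass" and call the stoichiometry provisional.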